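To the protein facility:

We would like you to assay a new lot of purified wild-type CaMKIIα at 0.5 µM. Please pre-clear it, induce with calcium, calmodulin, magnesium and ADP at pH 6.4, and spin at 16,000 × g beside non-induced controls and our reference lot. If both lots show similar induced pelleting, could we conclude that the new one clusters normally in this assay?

Thank you for the request. Whenever a single customary force decides an outcome, we ask which target it was established for. It misleads when transferred to something that needs more, whose real response then disappears into background. This happens with CaMKIIβ, whose clusters are probably smaller or looser and largely escape 16,000 × g, although 100,000 × g detects them.

Your tubes contain no such second target. Both lots are wild-type α, the very protein for which this spin works, keeping free holoenzymes suspended while collecting induced clusters.

We will therefore use 16,000 × g as requested, and report the pellet as a fraction of total kinase for each condition. Matching increases over the controls would support your conclusion.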